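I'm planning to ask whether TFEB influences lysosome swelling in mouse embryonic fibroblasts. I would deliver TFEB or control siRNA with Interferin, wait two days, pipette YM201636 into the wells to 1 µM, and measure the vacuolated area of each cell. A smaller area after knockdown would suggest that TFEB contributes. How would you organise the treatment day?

I would build it around washing before you dose. YM201636 can drop out of solution easily in the company of transfection reagents. That knowledge comes from bench experience, and the list of reagents involved is unsettled, so neither Interferin nor a two-day wait can be assumed safe. Swollen lysosomes would not confirm your 1 µM either: in HeLa cells, a tenth of that has a mild effect in four hours.

Washing works in transfected HeLa cells and is the place to start for your fibroblasts, whose sensitivity may differ.

1. Prepare the inhibitor in fresh medium kept apart from Interferin.
2. Aspirate every well and rinse at least three times with complete medium.
3. Apply the drug medium and scan for precipitate under the microscope.

On the first run, dose equally rinsed mock-transfected and untransfected fibroblasts, and compare vacuole counts before they plateau. Add a mock-transfected vehicle well to show what reagent particles look like. If the untransfected well contains precipitate, correct the stock, dilution or dose. Once the wells are clear and those early counts agree, proceed to the TFEB comparison.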